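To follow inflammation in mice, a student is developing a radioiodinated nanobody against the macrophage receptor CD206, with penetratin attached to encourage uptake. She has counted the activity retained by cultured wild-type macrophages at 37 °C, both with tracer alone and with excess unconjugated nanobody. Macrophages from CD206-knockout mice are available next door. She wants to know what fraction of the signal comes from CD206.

The attached penetratin lets this tracer bind cells independently of CD206.

**Question 1. Does the signal lost on competition give a minimum for receptor binding?**

No. Unconjugated nanobody may also displace receptor-independent binding, inflating the difference. Incomplete competition shrinks it, so it is no guaranteed bound either way.

**Question 2. What should she measure and calculate?**

She should test both genotypes with and without competitor, matching cell amounts, concentrations, time and temperature. A cold acid wash separates surface from internalized activity. Using percentages of added activity, she subtracts the knockout drop from the wild-type drop, divides by the wild-type total and propagates all four errors. If the knockout drop were a third of the wild-type drop, only two thirds of the blockable signal would count.

**Question 3. How can she check the estimate?**

The correction is unvalidated, so checks matter. Peptide-free tracer should barely bind knockouts and block almost completely on wild-type cells. The conjugate's two blocked values should agree. A higher wild-type residual calls for titrating competitor on both and reporting an approximate result.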